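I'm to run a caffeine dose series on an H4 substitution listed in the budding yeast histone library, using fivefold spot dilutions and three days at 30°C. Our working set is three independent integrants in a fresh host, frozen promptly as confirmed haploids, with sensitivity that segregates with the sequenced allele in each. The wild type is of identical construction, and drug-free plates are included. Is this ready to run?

I'll be assigning a trait to one known change, and the allele comes from a collection. Stored stocks can hold other changes that get mistaken for the thing under study. I think of wheat lines supposedly missing a chromosome end, where an unseen surviving fragment puts markers in the wrong place on the map.

For that to bite here, my evidence would have to rest on the unverified library stock. Those strains may have turned diploid, and their phenotypes can disappear or deepen when remade. But mine are the remade ones. Sensitivity recurs in independent haploids and follows the allele through meiosis, which is what attribution requires.

No further rebuilding is needed. I'll pour the plates, spot all three beside their control, and report the dose response as an effect of the substitution.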